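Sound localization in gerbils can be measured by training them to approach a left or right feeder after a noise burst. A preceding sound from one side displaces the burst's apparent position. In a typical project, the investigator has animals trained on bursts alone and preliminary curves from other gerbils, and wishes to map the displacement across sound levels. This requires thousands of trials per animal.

Food should be assigned relative to the estimated perceptual midline. Using the physical midline teaches compensation. Rewarding central bursts randomly, always or never also erodes the measured displacement, since errors elsewhere remain asymmetric.

Intermix burst-only trials and fit the joint model Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), with azimuth x, cumulative normal Φ, lapse rate λ, noise S_c, common decision bias D, and perceptual shift P_c, fixed at zero for bursts alone.

Assign informative priors: Gaussian for P_c, zero-centered Gaussian for D, and gamma for S_c. Boundaries begin at the prior means and, after one pass through the conditions, follow each P_c's posterior mean trial by trial. D is omitted. Reward the feeder on the burst's side of that boundary. Between sessions, refit priors hierarchically against sound level, including daily variability.

The procedure presumes an unbiased reference, a context-independent D, and estimation that outpaces learning. It cannot detect previously learned compensation. Because empirical support is slight, test it on simulated learners and monitor estimates for decline.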